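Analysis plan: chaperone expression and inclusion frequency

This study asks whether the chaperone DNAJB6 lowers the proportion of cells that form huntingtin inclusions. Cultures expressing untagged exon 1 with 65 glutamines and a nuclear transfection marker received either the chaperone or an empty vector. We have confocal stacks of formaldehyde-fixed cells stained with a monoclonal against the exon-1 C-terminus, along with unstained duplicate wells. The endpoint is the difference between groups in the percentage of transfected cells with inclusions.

Whether a huntingtin inclusion appears filled, ringed or unlabeled depends on the antibody clone. A lower count with our C-terminal antibody alone could therefore reflect either fewer inclusions or a less available epitope.

We will base the endpoint on duplicate wells co-stained with that antibody and a proline-repeat antibody from another host, without retrieval. Untransfected wells will define background. We will first try several proline-repeat clones on our construct, because their performance can vary with glutamine length.

Every inclusion detected in either channel will be classed as ringed, filled or unlabeled for each antibody, using line profiles through its center. For each culture, we will calculate:

Percentage positive = 100 × transfected cells with an inclusion in either channel / all transfected cells.

Single-channel percentages will accompany this result. A decrease confined to one antibody will not be taken as reduced aggregation. Rings filled by the partner antibody will be reported as differences in epitope availability.

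The size of any single-clone undercount is not established, and both antibodies may miss some inclusions. Our conclusion will therefore concern detectable inclusions.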